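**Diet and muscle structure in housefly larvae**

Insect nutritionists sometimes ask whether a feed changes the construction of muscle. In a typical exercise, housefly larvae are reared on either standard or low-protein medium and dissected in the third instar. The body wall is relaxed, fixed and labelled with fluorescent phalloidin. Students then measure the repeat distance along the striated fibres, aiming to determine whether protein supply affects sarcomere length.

A simple comparison of diet means mixes any specific muscle response with the effect of growing less. In Drosophila, sarcomere length rises with body size even within one instar. Results vary among laboratories, however, and the relationship must be established afresh in houseflies.

Begin with one identifiable muscle in uniformly pinned preparations. Plot sarcomere length against attachment-to-attachment fibre length for each diet. The slope, multiplied by the difference in mean fibre length, approximates the contribution of size.

Next, define a fibre-length interval common to both diets. The 400–500 µm used for Drosophila ventral-longitudinal muscles cannot be assumed to transfer. Collect extra larvae of similar size, average eligible fibres per animal, and record exclusions. Check that fibre lengths balance, then fit `sarcomere_length ~ diet + fibre_length + batch`, testing for differing slopes.

Because diet itself can alter fibre length, report the unrestricted comparison and body mass as well. Also note body shape and crawling. In Drosophila, the Tubby shape marker shortens sarcomeres, whereas diminished contraction can lengthen them.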